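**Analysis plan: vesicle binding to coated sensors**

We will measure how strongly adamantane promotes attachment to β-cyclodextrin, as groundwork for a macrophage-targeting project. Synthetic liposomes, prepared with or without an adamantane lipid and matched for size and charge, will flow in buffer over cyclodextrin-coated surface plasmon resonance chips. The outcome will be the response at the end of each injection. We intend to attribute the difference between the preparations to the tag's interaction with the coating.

Tag-free liposomes will serve as the comparator. An untagged comparator becomes misleading when tagging also changes the behavior of a living carrier. In RAW 264.7 macrophages, 400 µM Ac4ManNAda for 48 h causes activation on its own, so extra capture over unlabeled cells cannot simply be assigned to cyclodextrin binding. Our assay contains only synthetic vesicles, buffer and a sensor, and none of these can undergo cellular activation.

Both preparations will be injected over the same range of lipid concentrations, at a fixed flow rate, temperature and contact time. We will subtract the reference-channel signal and a buffer injection from each trace. Injection order will be randomized, and the signal must return to baseline after regeneration before the next sample is run.

At each concentration, tag-dependent binding will equal the corrected response for adamantane liposomes minus that for tag-free liposomes. We will give its mean and confidence interval across independent preparations. No activation controls are needed, and we will report this difference as adamantane-dependent binding to the coating.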